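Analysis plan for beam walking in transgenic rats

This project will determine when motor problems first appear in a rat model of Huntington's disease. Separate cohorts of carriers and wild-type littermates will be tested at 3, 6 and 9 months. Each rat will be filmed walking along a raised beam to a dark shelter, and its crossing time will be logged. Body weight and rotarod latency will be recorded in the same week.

We will compare per-rat crossing times and blindly scored foot slips at each age, using two-sided tests. Shorter times with more slips will count as evidence of impairment and be checked against rotarod latency.

Defining onset by slowing alone could miss affected animals. Mice with rotarod deficits can outpace controls on beams or poles, including BACHD mice between 2 and 12 months and, on the pole, young N171-82Q mice. Because findings vary between laboratories and may not extend to rats, a pilot will check the direction for this model and task at each age.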